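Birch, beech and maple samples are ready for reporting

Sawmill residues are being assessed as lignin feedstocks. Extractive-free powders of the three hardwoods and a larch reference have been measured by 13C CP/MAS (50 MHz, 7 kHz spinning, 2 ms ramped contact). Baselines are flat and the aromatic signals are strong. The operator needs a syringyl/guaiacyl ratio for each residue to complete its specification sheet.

A quick result from subtracting larch would put S/G at about half its proper value and make the residues seem too alike. The ranking would still look sensible, which hides the error.

**Probable cause:** Softwood guaiacyl lignin carries a 153 ppm shoulder that hardwood guaiacyl does not match, so subtraction strips away syringyl intensity.

**Remedy:** Return to the unsubtracted spectra. Set pseudo-Voigt components at 153 ppm for S and at 148.5 and 146.5 ppm for G, plus any intruding signals. Initialize them from two-dimensional carbon spectra of enriched wood if possible. Optimize on one representative powder, permitting roughly 0.1 ppm shifts and slight lineshape changes. Above all, leave only amplitudes adjustable when fitting the full set. Report the S area divided by both G areas combined, with its mean and standard deviation over about seven restarts spanning 90% to 10% Gaussian character.

**Verification:** Stable restarts do not prove accuracy. This remedy comes from poplar and has a mixed record between labs, so look for structured residuals at the extreme ratios and cross-check each species by HSQC.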